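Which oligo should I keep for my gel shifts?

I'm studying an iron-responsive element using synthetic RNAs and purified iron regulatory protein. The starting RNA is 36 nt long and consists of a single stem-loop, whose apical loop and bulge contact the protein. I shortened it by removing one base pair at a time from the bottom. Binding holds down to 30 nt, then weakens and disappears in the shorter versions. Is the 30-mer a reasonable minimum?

Yes, keep the 30-mer. Successive failures can mislead when trimming leaves part of a separate, dispensable structure that interferes with the core. In that situation, removing the rest can bring activity back. Your RNA has just one stem-loop, which is the binding element itself, and you removed both partners of each pair. There is no leftover arm or extra domain to clear away, so further trimming only erodes the stem supporting the site. Confirm the affinity with a titration and report the minimum for your binding conditions.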